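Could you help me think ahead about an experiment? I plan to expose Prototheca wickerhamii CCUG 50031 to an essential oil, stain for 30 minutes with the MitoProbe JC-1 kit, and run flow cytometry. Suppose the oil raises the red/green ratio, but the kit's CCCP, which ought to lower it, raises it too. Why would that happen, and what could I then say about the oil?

CCCP can markedly raise the ratio in that strain with that protocol, and the reason is unknown. JC-1 may not track potential reliably in this organism. Alternatively, the dye may load poorly into walled cells, leaving CCCP to alter its retention or aggregation. Neither explanation has been established.

Either way, such a run cannot tell you which way the oil moved the potential. Even "consistent with hyperpolarization" would overstate it. Nor does resembling CCCP show that the oil depolarizes, because the dye may not be reporting potential at all.

I would repeat the staining with vehicle and 5, 20 and 50 µM CCCP, include dye-free samples, and examine each color separately. If the ratio still won't fall, test the reagents on cells known to respond normally, where another failure would implicate the reagents or cytometer. If only the alga misbehaves, try altered loading or another probe. Both are unproven here and need their own uncoupler control.

Until a control works, publish both shifts together and describe the oil's effect as at most a possible mitochondrial perturbation of unknown direction.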